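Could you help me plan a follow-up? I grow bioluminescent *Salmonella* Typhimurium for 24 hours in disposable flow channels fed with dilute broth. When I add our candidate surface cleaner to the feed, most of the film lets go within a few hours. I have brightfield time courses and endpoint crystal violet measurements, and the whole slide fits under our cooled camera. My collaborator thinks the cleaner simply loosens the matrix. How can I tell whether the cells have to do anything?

Switch their metabolism off reversibly with sodium azide, and use the camera to verify that it is off. The dose matters most. A preservative concentration of 0.02–0.2% can be 30-fold or more too low for a biofilm. The cells would still respond, and you could wrongly conclude that your collaborator was right.

1. Plan for a potentially lethal solution. Weigh azide in a fume hood, keep reservoirs small, contain leaks, and collect effluent as hazardous waste, away from acids, metal fittings and drains.
2. Perfuse established films with 0.5–10% (w/v) azide in your broth, leaving some channels untreated. Image luminescence every 15 minutes, preferably overnight.
3. Select the lowest concentration and shortest exposure that reach the empty-channel signal and stay there for the assay's duration. Start around 6% for 2 hours. That estimate comes from one strain and medium without flow, so let your own curves decide.
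4. Pretreat fresh films, then divide them among four feeds: cleaner with azide, vehicle with azide, cleaner alone, and vehicle alone. Keep the first two at full azide strength, or the flow will wash the inhibition away.
5. Run matched channels for 2 and 4 hours at equal flow rates, confirming that those receiving azide stay dark.
6. Flush thoroughly before staining or acid elution. Subtract blanks and calculate percent remaining as 100 × cleaner absorbance / matched vehicle absorbance.
7. Check that azide alone leaves the film attached under shear. Add viable counts and an equimolar salt control, which is 5.4% sodium chloride for 6% azide, since light is only a proxy for ATP and the salt load is heavy.

Detachment that halts in azide and resumes after washout points to active cells. Detachment from dark channels favours your collaborator's view. If neither arm detaches, check viability and test the cleaner on films that never saw azide.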